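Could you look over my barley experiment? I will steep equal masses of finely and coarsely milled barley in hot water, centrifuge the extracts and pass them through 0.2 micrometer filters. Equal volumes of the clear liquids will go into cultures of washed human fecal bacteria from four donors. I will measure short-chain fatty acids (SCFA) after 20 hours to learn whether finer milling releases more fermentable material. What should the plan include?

Your direct comparison will do the job. Had the grist stayed in the cultures, I would suggest inert particle controls, since glass beads modestly boost SCFA in day-long stool cultures in minimal medium with 5% glucose, especially when fine. That finding varies between labs and needs checking wherever it matters.

Your filters remove the grist, however, so the bacteria receive only what the water extracted. Run both extracts and a water blank in replicate, compare within donors, and read a higher yield as more fermentable material released.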